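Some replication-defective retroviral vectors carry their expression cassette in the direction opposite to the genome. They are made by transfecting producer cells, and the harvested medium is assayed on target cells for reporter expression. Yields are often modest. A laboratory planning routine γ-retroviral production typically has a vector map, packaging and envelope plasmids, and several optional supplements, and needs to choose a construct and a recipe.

Opposing transcripts form double-stranded RNA (dsRNA), which depresses titer. Nodamura virus B2 protein partly suppresses the response, while early termination of the antisense transcript prevents the duplex and generally works better. **Once termination is built in, leave B2 out**, because combining them can lower yield. This penalty rests on limited ecotropic evidence, and its mechanism is unknown.

1. Insert a genome-sense intron containing an antisense polyadenylation signal 10–30 nucleotides after the inverted promoter's transcription start. Trim the signal so that it cannot terminate the genome. Splicing removes the insert before packaging.
2. Choose a backbone without splice sites flanking the packaging signal, since they could cause missplicing. Lentiviral versions also omit the Rev response element, which favors export of unspliced RNA.
3. Transfect only the transfer, packaging and envelope plasmids. Keep B2 for inverted cassettes without the insert.
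4. Inspect the producers. Reporter expression should be almost absent, so darkness does not indicate failed transfection.
5. Titer using wells under 20% positive: transducing units/mL = positive fraction × cells seeded ÷ mL of supernatant. Expect roughly one to a few million. Positive cells as bright as insert-free controls indicate efficient splicing.
6. Evaluate each additive separately in at least three paired preparations, equalizing DNA with empty plasmid.

If titer remains low, revisit the splice sites and consider the envelope. VSV-G may let spliced progeny enter producers and regenerate dsRNA, so in lentiviral production the insert may do no better than B2. Limiting endosomal acidification can help partly, through V-ATPase knockdown or 20 nM bafilomycin A1 for three hours before the next-day medium change. For VSV-G γ-retroviral vectors, neither this benefit nor the B2 penalty is established, and both need direct testing.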